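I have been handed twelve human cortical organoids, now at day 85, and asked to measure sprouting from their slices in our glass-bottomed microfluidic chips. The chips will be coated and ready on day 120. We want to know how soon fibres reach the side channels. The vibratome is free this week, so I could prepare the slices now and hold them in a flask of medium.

What I need first is attachment, and five weeks in a flask would cost me that. Fresh slices stick to coated glass, but those left floating for even a few days fail to. I will have to tolerate some necrosis in the older organoids instead. In cortical tissue the dead middle usually drops out, and the ring around it still takes hold and sprouts, so I will keep the rings. The organoids stay whole until day 120. That morning I will cut 200–250 µm slices, incubate them for 1–3 hours, and load the chips.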